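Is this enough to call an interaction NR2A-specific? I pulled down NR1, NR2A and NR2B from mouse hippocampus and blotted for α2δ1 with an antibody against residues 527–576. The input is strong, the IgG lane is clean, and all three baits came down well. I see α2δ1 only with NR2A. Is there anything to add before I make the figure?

Most people would load more and expose longer, but that cannot settle whether your antibody recognizes the α2δ1 in those lanes. Each subunit may bind a differently modified pool, and your input band only shows that some pool is visible. The blank NR1 lane is a warning, since assembled NR2A receptors contain NR1.

Repeat the detection with an α2 N-terminal antibody as your main probe and a δ1 antibody as confirmation. Split every reduced eluate across replicate blots, including one for your current antibody, with input and IgG lanes on each. Gradient gels and 0.2 µm PVDF will accommodate both α2, at 140–150 kDa, and the small δ1 chain. Pick secondaries that avoid comigrating IgG chains.

If both new probes repeatedly exceed IgG, that subunit is associated, whatever your original antibody shows. A negative call needs all three probes blank with good bait recovery.

Reports of this problem are sparse, and glycosylation is only a suspected cause. To check your own samples, adjust loading until the N-terminal bands match. If the internal antibody still favors NR2A, suspect unequal recognition.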